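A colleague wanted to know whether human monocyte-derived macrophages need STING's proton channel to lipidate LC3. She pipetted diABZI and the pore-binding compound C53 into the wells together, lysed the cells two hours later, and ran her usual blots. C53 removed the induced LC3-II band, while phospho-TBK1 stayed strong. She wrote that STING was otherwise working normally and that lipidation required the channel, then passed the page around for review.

Repeat the experiment, withholding C53 until STING has reached the Golgi. Given alongside agonist, C53 can trap STING in pre-Golgi puncta that still activate TBK1. Since most lipidation happens after the Golgi, failed transport alone could explain her blots.

She should stain STING, GM130 and LC3 every 30 minutes after diABZI alone, then add C53 at peak Golgi overlap, before LC3 puncta form. Lost lipidation supports channel dependence if confocal images show STING still entering and leaving the Golgi. Reports of trapping are mixed, so she should also image her original co-treatment.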